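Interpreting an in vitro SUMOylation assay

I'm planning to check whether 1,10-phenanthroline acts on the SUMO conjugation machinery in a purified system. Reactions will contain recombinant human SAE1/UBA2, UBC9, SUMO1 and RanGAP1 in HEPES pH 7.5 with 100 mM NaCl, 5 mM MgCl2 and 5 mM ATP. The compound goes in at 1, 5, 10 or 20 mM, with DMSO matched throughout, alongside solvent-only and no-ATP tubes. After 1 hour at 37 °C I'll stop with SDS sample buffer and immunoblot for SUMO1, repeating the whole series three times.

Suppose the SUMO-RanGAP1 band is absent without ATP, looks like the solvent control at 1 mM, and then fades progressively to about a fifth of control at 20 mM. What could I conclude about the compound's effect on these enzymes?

You could conclude that phenanthroline directly inhibits the purified SUMO conjugation machinery in a dose-dependent way, though weakly, with no evident effect at 1 mM and about 80% less product at 20 mM. The assay does not distinguish inhibition of SAE1/UBA2 from inhibition of transfer through UBC9.

The no-ATP tube shows that the band reflects enzymatic conjugation, and matched DMSO accounts for the solvent. Since phenanthroline is a chelator in fourfold excess over magnesium at the top dose, could it simply be starving the E1 of MgATP? It would have to compete with ATP, and although it binds zinc and iron tightly, it binds magnesium poorly. The association constants are roughly a few tens per molar for phenanthroline and ten thousand per molar for ATP. Even at 20 mM compound, MgATP should fall by only a few percent and stay around 4 mM, far above what the E1 needs. Magnesium sequestration therefore cannot explain a fivefold loss of product.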